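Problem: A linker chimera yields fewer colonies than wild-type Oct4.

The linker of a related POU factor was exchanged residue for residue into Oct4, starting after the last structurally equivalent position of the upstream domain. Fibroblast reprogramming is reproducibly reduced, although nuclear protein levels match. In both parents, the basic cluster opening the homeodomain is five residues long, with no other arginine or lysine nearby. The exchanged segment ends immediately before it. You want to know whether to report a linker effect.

Most people would verify the plasmid and then attribute the reduction to the linker, and that is the right course here.

A residue-for-residue exchange can mislead when the donor's basic cluster is longer than the recipient's. Its first residue then travels with the linker and adds a charge next to a DNA-binding element. That case calls for aligning the clusters as complete units, with a gap in the shorter, and cutting outside them. Here both clusters have five residues and clear edges, and the cut already lies outside them. Realigning would produce the same construct, so extra boundary variants are unnecessary.

Proceed in the ordinary way.

1. Sequence the insert and both junctions to exclude a cloning error.
2. For each independent experiment, divide the chimera's colony count by that of wild type plated in parallel at the same density.
3. Report the average ratio, its uncertainty and the exact residues exchanged.

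Conclude that the donor linker supports reprogramming less well than the native one under these conditions. To locate the residues responsible, follow up with smaller swaps or point substitutions.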